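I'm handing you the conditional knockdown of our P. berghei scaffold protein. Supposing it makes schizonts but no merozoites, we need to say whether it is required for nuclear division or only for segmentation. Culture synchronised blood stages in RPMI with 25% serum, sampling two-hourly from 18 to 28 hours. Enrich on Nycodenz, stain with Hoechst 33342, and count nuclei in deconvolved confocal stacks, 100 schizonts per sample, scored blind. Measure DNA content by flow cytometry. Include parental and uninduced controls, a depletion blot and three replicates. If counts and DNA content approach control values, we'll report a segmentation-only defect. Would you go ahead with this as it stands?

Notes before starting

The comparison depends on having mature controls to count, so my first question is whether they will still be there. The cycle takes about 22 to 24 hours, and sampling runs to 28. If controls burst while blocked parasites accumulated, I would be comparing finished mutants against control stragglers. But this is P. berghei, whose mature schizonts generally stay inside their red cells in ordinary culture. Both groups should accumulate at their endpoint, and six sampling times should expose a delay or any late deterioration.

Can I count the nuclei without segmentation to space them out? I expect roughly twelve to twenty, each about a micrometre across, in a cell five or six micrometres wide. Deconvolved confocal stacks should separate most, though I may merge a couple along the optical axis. But is each spot that I resolve a nucleus? In a segmented control it is, because every merozoite holds one genome in one envelope. An arrested schizont offers no such guarantee. Plasmodium mitosis is closed, so the chromosome sets move apart first and the nucleus splits afterwards. If the scaffold is needed for that last split, sixteen Hoechst foci could sit in only eight nuclei.

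Would anything else in the plan expose that? Flow cytometry would find normal DNA, since replication had finished, and deconvolution cannot reveal an unstained membrane. I could meet both criteria for a segmentation-only defect in a parasite whose final nuclear division had failed, and that is the very distinction I have been asked to make.

So I'll add one measurement before going ahead. I'll fix late knockdown and control schizonts from the same cultures for electron microscopy, and check in serial sections whether the nuclei have really separated. The confocal counts will be reported as Hoechst foci, a measure of chromosome segregation, and any claim that division finished will rest on seeing separate envelopes.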